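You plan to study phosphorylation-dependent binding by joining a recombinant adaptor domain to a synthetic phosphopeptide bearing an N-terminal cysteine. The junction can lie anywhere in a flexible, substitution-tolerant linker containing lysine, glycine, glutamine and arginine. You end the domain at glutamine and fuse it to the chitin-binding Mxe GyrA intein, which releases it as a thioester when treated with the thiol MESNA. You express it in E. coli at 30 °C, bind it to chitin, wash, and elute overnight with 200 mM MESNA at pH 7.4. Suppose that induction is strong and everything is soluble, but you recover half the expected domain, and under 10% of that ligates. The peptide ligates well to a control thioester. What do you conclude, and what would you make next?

I have two losses to explain, and the poor ligation matters more. The peptide works with a control thioester, so its cysteine is available and the reaction conditions are sound. Strong, soluble expression argues against aggregation, and a flexible linker is unlikely to bury the junction.

Could the intein have cleaved inside the bacteria? That would reduce recovery, but the freed domain has no chitin-binding tag and should wash away. It cannot readily explain inactive protein in my eluate. Incomplete cleavage on the column also lowers yield, but whatever came off should still ligate. So I probably have domain that was released and lacks a thioester.

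Hydrolysis overnight is the obvious reading, and it would suggest a shorter or more acidic elution. Yet MESNA thioesters ordinarily survive a night at pH 7.4 reasonably well. Losing over ninety percent to water seems excessive. What else would leave a soluble, unreactive protein of the same apparent size?

I put glutamine at the end. From peptide chemistry, I know its side-chain amide can attack its own activated carbonyl, closing a six-membered glutarimide and expelling the thiol. That could happen on the MESNA thioester, or on the intein-linked thioester beforehand. One reaction could then explain both early loss of domain and a largely dead eluate, though results with glutamine at this junction differ between labs. A gel would not distinguish this from hydrolysis, but intact mass would, since the imide is 18 daltons lighter than the free acid and about 142 lighter than the thioester.

Changing the elution would leave that nucleophile in place, whereas moving the junction costs me nothing biologically. Lysine and arginine also have side-chain nitrogens that can form lactams, although protonation restrains them. Glycine has no side chain, and its thioesters ligate quickly. It may cleave less completely with this intein, but I would accept that risk for reactive product.

I am fairly sure the junction is at fault, and think cyclization is likelier than simple hydrolysis. I will check the existing eluate's intact mass and remake the fusion with the domain ending at a linker glycine.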